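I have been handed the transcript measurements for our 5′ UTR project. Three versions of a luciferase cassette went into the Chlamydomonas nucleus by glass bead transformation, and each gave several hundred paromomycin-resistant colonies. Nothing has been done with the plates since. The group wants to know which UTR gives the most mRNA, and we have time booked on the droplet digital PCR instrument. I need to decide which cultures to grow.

Scraping each plate would be quickest, but how many of those colonies express anything? With random integration, it could be under 5% or around 80%. I can model a pool's signal as f × m + b: fraction expressing times their mean level, plus background. If f is tiny, b dominates and all three UTRs look alike. Counting droplets won't raise f, and neither will scraping more colonies.

So the screen comes first. I'll grow about 160 random colonies per version, read luciferase, subtract the parent's signal and divide by chlorophyll fluorescence. If roughly a third or fewer are positive, I'll expand each version's brightest five, retest them and prepare DNase-treated RNA from each separately. Then I'll compare transgene copies per reference transcript copy.

That result describes top expressers only, so the fraction positive and the activity of the unselected pools belong beside it.

The evidence for this precaution is thin, comes from qPCR and varies between labs. I'll check that my counts clear the parental and no-reverse-transcriptase controls and follow luciferase in the same cultures.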